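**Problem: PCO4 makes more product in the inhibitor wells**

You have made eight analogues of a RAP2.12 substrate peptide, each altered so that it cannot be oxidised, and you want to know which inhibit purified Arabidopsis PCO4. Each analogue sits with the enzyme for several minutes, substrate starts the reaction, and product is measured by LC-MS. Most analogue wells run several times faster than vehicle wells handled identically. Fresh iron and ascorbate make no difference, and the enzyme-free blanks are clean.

**Likely cause.** Letting PCO4 meet an unreactive mimic before substrate can raise its rate several-fold, enough to make an inhibitor look like an activator. Binding probably leaves the enzyme in a more active conformation that persists after substrate displaces the mimic, although this is unproven. Your vehicle control never meets the mimic, so it cannot correct for the effect.

**Remedy.** Repeat the screen so that analogue and substrate reach the enzyme together.

1. At pH 8, prepare an enzyme mix of 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate, and a substrate mix of 40 µM substrate and 10 mM TCEP.
2. For the primary screen, include 400 µM analogue in the substrate mix.
3. In separate wells, put it in the enzyme mix instead. Give both arrangements their own vehicle and unrelated-peptide controls.
4. Hold the mixes apart for six minutes at 25 °C, then combine equal volumes.
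5. Quench samples in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit each condition over its own linear range, since fast wells deplete substrate early.
6. Within each arrangement, calculate R = analogue rate / vehicle rate.
7. Call an inhibitor when R from simultaneous addition falls below one by more than control scatter. Confirm it by dose-response in that same order.

**Reading the repeat.** A higher R after preincubation suggests priming, while a lower one suggests slow inhibition. Judge enhancement against the unrelated peptide, which may lift rates modestly itself. Compare absolute rates with freshly diluted enzyme too, in case the analogue merely protects activity during the wait.

Some enhancement can survive simultaneous addition, so R near one does not exclude binding. Avoid premixing enzyme and real substrate anaerobically as a workaround, because that can also raise the rate.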